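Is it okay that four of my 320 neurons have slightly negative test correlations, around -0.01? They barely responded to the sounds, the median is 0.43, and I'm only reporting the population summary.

Yes, that's fine. A neuron that barely responds has a true prediction correlation near zero, so noise in the test data will sometimes put it slightly below. Keep all four in with their values unchanged, and report the median of 0.43 with its interquartile range across all 320 neurons.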